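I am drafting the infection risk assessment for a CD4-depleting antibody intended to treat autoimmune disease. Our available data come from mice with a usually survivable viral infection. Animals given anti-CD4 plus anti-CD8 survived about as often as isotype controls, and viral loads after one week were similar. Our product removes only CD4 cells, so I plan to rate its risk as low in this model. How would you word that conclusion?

I would write that the risk of CD4 depletion alone has not been tested. You are treating combined depletion as the worst case, but mice lacking both subsets can survive significantly better than mice lacking either. The remaining cells may cause injury once their partners are gone, and CD4 loss can also reduce early IgG and circulating interferon gamma.

To support a rating, run anti-CD4, anti-CD8, the combination, and isotype concurrently. Choose numbers around the smallest harm you must exclude. If two thirds of controls survive, detecting a drop to 40% with 80% power takes about 70–80 per group, using log-rank tests against control at 0.05/3. Report confidence intervals, and compare the combination with each single treatment using corrected tests.

Your one-week viral loads are also too early to establish clearance. Sustain depletion, track daily weight recovery, and measure tissue virus near week three, noting that only survivors contribute.

Findings vary between models. The reversal comes from a single immunodeficient one, while in some others only combined depletion significantly worsens survival. See which pattern your four arms show before signing the assessment.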